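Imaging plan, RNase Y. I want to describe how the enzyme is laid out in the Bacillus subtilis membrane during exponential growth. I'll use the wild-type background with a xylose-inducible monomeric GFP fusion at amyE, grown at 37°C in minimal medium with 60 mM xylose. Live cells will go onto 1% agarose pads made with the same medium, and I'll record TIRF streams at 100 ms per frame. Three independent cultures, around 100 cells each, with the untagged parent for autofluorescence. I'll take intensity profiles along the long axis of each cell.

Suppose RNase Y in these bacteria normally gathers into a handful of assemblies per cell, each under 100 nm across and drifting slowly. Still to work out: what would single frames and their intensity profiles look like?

I'll start with sizes. GFP imaging resolves roughly 250 nm, so an assembly under 100 nm will appear at about that width. The evanescent field reaches roughly 100–200 nm into a cell about 800 nm wide, illuminating perhaps a quarter of its membrane. A handful of assemblies therefore gives one or two in view, along a cell roughly 3 μm long.

Would movement smear them? Taking slow diffusion as roughly 0.01 μm²/s, I get about 60 nm of displacement in 100 ms, well below the optical blur.

Could the extra copy distort things? Xylose at 60 mM should induce strongly, but erasing the contrast would require surplus protein to flood the membrane. From one chromosomal copy I would expect at most a severalfold excess, with the fusion joining native assemblies. That could brighten spots, add a few or raise the background, but probably would not hide them. A lower-xylose comparison would check this.

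I expect single frames to show a few discrete, diffraction-limited spots over faint membrane fluorescence, typically one to three and sometimes none. Profiles will have irregularly spaced peaks roughly 250–300 nm wide that shift gradually between frames. Their widths will reflect the optics, and their heights will depend on both GFP content and distance from the coverslip.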